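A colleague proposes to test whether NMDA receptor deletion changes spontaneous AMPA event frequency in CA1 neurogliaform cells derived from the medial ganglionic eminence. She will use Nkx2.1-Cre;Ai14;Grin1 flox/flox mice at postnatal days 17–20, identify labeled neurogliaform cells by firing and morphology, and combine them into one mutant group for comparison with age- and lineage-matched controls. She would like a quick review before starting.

A reporter marks Cre activity without proving that a cell has lost its NMDA receptors. That matters in Htr3A-Cre Grin1 mutants, where about half of labeled CA1 neurogliaform cells keep NMDA/AMPA ratios above 1 and each cell must be classified.

Her driver, however, is Nkx2.1-Cre, and her ages fall within days 16–21, when these neurogliaform cells have lost nearly all synaptic NMDA current. There is no substantial escaper group to separate and no reason to double the recordings. She should pool the labeled cells and proceed as planned.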